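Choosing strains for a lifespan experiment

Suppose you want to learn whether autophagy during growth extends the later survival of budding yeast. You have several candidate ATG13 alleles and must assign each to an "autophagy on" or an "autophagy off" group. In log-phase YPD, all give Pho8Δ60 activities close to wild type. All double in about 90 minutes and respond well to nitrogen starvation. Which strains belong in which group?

These data cannot yet assign them. Activated Pho8Δ60 is shared among daughter cells, so its steady level above background is roughly flux × doubling time / ln 2. An allele working at one-fifth of the starvation rate would show only about a tenth of a four-hour starvation increase, and could land in your "off" group. Equal growth rates leave that gap small, and starved controls escape dilution.

Classify the strains after stopping division:

1. Bring triplicate log-phase cultures, including wild type, to OD600 0.3, preferably in synthetic medium. Take starting samples.
2. Add one volume of fresh 2 M hydroxyurea to nine of culture, giving 200 mM. Keep untreated portions growing.
3. Measure protein-normalized activity at four and eight hours.
4. Score an allele "on" if its activity climbs while treated wild type stays flat. A rise in wild type means drug stress confounds the test.

Hydroxyurea should leave TORC1 active, which a phospho-Sch9 blot can confirm. The approach rests on one Atg13 allele, so look for autophagic bodies in untreated pep4Δ derivatives before starting the survival curves.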